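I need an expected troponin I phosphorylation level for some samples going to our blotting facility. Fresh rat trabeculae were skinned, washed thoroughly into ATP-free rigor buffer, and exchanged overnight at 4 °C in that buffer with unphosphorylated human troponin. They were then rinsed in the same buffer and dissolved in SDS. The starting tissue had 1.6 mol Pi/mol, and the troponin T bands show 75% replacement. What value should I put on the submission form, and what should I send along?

Exchanged muscle can carry more phosphate than dilution predicts when freshly skinned tissue sits overnight with ATP, probably because its own kinases modify the incoming protein. Your trabeculae were washed free of ATP and never met it again before denaturation. Any retained kinase lacked a phosphate donor, so the ordinary calculation applies and your preparation needs no extra step.

1. Multiply the starting level by the fraction of native troponin remaining. This gives (1 − 0.75) × 1.6 = 0.4 mol Pi/mol, which you should enter as the predicted value.
2. Send unexchanged tissue from the same hearts, so that both levels can be read from one Phos-tag blot.
3. Include rat and human standards. Human troponin I with one phosphate runs alongside rat troponin I with none, and the facility will need to allow for that.
4. Ask them to report (1P + 2 × 2P)/(0P + 1P + 2P), where each term is the intensity for that phosphorylation state.

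You can attribute the remaining phosphate to the quarter of the troponin that is still native.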